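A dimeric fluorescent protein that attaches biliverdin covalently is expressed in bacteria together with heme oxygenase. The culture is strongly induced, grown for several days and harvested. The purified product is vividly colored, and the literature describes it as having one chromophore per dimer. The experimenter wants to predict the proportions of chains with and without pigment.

A hasty prediction of 1:1 can overstate loading severalfold. Suppose cells make P chains and supply B attachable biliverdins. Each chain takes one, so the loaded fraction f cannot exceed the smaller of B/P and 1. Nothing fixes it at one half. Strong induction raises P, so expect mostly empty chains. Tenfold less inducer can leave most chains loaded, and excess biliverdin afterward can nearly fill the rest. This supply model is inferred from limited evidence, so measure every batch by denaturing LC-MS, taking f = loaded/(empty + loaded) intensity and assuming similar ionization.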